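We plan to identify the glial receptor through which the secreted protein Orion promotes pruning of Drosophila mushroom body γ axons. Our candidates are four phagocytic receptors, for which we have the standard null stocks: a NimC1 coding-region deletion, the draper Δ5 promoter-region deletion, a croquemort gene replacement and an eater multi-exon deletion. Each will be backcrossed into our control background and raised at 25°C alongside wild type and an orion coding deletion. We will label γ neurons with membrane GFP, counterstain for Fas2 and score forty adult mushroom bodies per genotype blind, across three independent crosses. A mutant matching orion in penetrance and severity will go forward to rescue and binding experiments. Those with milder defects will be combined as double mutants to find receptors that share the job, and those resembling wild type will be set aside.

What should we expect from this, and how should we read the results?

The four stocks may not remove their receptors equally well. Three disrupt coding sequence, whereas draper Δ5 removes a promoter region and could leave protein production possible from another start site. I do not know that it does so in the relevant glia, but its reputation as a null does not settle the matter. If pruning needs only a little receptor, a small residue could turn a severe defect into a mild one. The plan would then read the main receptor as a partial contributor and spend months seeking a partner. Double mutants might even appear to confirm this, because a weakened pathway is easily made worse.

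Time could compress the differences too. Pruning is normally largely complete by about 18 hours after puparium formation, leaving days for inefficient glia to catch up before adulthood. However, the orion deletion is scored at the same stage, and a receptor essential for its signal should leave similarly persistent axons. Adults are therefore a fair test of the main question, although a normal adult does not exclude a transient role.

Backcrossing, blind scoring and three crosses deal reasonably with background and observer effects, and forty mushroom bodies should separate strong defects from weak ones. Fas2 helps distinguish retained γ axons from the α/β lobes. A match to orion could reflect a general engulfment failure, but the rescue and binding experiments address that.

I would expect Draper to be the likeliest candidate, given its role in glial engulfment, and would not be surprised if Δ5 fell short of orion. Add a draper allele that disrupts coding sequence shared by all isoforms, backcrossed like the others, and let it decide Draper's ranking. If it matches orion while Δ5 is milder, suspect residual function in Δ5 and proceed to rescue and binding. Only if it also falls short should a mild draper phenotype prompt double mutants.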